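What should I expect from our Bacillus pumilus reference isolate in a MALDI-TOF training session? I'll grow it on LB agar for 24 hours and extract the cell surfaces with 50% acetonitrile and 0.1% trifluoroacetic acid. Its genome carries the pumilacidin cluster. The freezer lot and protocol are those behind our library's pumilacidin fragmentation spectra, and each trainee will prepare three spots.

Predicting behaviour from a stock's reputation can go wrong, as when a supposedly inducible gene runs continuously in HGrC1 cells because they contain a leftover activator. Among Bacillus, some reference strains show no signature lipopeptide despite carrying its cluster, so genome-based expectations overshoot.

That mistake requires a function that has never been verified in the stock being used. Your fragmentation spectra come from this very lot, grown and extracted in the same way, so you already have a confirmed producer.

Expect the pumilacidin ladder, spaced by 14 Da, around m/z 1050–1150. Surface extracts are the right material, since supernatants tend to show bacillibactin and only weak pumilacidin. Run the session as planned.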